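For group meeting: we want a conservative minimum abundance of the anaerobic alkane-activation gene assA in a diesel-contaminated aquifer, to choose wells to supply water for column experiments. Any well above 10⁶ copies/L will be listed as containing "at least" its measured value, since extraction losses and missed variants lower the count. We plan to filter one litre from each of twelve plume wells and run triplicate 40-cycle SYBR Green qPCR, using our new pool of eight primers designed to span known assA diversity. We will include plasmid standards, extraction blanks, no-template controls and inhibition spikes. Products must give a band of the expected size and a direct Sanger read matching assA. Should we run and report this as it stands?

The words "at least" require that nothing inflates the count by more than the losses reduce it. Extraction losses, missed variants and inhibition all push downward, so the question is what could push upward.

Contamination is covered by the blanks. Primer dimers are more likely with eight primers, but should show in the no-template controls. Also, if a reaction receives around 1% of the extract, the threshold corresponds to 10⁴ copies, well ahead of late-cycle artefacts.

Off-target amplification is harder to dismiss. SYBR Green counts a gene when the primers make one product, as they probably will on a pure plasmid. Here, a new, broad pool meets a whole community's DNA, probably including related glycyl-radical enzyme genes, and every double-stranded product will be counted as assA. Blanks lack that DNA, and inhibition spikes test for lost signal.

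Do the band and Sanger read close the gap? They show that assA is present and probably dominates the sequenced material. However, a correct band can coexist with a smear carrying much of the fluorescence, and a readable sequence can hide a diverse background. Neither establishes assA's share of the signal at the threshold cycle, so a well could pass both and still be overcounted.

The calibration could add to this. Supercoiled plasmid can amplify late, inflating sample estimates severalfold, and the plan does not specify the standard's form. Losses might outweigh both biases, but none of these quantities has been measured.

The sampling can go ahead, but the values should not be reported as minima as the plan stands. Use linearised standards, and for candidate wells, sequence the total product from reactions stopped in exponential phase, without excising the band, to discount each value by its approximate non-assA share. Until then, report the results as provisional estimates that could be too high or too low.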